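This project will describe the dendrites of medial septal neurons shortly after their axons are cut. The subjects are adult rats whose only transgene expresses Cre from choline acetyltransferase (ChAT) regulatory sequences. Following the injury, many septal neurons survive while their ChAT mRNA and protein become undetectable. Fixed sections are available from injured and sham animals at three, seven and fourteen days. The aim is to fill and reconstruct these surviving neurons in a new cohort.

Stain the stored sections for Cre protein before choosing an injection day. ChAT staining alone could wrongly suggest that the survivors are unreachable, because newly silenced neurons may keep Cre. For each rat, compute the percentage of Cre-positive neurons without ChAT, scoring protein and mRNA separately. Select a day when that percentage exceeds sham values and Cre-positive totals are preserved. Deliver a rapid Cre-dependent herpes simplex reporter on that day, and include ChAT-negative labeled cells in the reconstructions. Retention is unproven in adult rats, so if no day qualifies, label before injury.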